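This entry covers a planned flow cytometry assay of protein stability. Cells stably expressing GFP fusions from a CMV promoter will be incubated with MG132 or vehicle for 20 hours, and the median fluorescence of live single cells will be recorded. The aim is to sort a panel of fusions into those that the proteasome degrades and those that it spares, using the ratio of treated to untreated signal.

A hasty analysis would list every fusion that fails to brighten as spared, although a true substrate could stay level or dim if its synthesis declined. In chicken LMH cells, 50 µM MG132 for 24 hours cuts CMV-driven serum amyloid A mRNA and severely depletes the protein. It remains uncertain whether GFP fusions or other cells respond that way, but a cytometer cannot separate supply from destruction any better than a blot can. Begin as follows.

1. Plate a companion RNA well for every fusion and treatment, vehicle included. One construct's behaviour may not predict another's.
2. Quantify each fusion's mRNA by RT-qPCR after DNase treatment. This is the essential step, because neither a constitutive promoter nor an unchanging endogenous transcript guarantees steady transgene expression.
3. Use equal RNA inputs and examine the reference gene's raw Ct values. If both transcripts decline together, their ratio can look normal.
4. Count viable cells per well and blot a sample for polyubiquitin. A live-cell gate hides cell loss, and a flat signal means little unless the inhibitor worked.
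5. For any secreted fusion, blot lysate and medium as well, since the cytometer misses protein that has left the cell.
6. Where mRNA or viability declines, try 1–10 µM for 2–8 hours first, and consider the more selective inhibitor epoxomicin. Neither is an assured remedy, so repeat steps 1–4 for each new condition.
7. Interpret fluorescence ratios only where transcript levels hold, cells stay healthy and polyubiquitin builds up. These conditions make it reasonable to attribute brightening to reduced degradation.
8. Leave any fusion whose mRNA still falls unclassified by fluorescence. Run a short chase with and without inhibitor, express the remaining protein relative to each treatment's own starting amount, and classify the fusion by whether inhibition slows its decay.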